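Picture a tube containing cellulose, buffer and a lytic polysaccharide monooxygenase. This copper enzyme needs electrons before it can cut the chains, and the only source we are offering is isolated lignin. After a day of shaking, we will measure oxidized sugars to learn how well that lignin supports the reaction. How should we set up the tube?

Add fresh lignin, cellulose and enzyme together. Because dissolved phenolics seem to ferry the electrons, you might want to steep the solids first. However, a day of warm steeping with cellulose can leave you with less product, even though you discard nothing, and lignin that has been soaked and washed gives only traces. Keep your lignin dry until the enzyme is in hand, and if you are delayed, postpone everything. The evidence is narrow and varies between laboratories, so compare steeped and fresh mixtures yourself, in replicate, with equal reaction times.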